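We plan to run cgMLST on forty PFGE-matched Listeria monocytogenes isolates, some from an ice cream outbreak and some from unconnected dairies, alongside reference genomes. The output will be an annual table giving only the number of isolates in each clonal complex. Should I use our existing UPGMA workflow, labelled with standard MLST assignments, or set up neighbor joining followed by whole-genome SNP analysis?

You do have near relatives from different origins being grouped by similarity. Where a few changes separate the origins, uneven change within a group can make a stranger look closer than a member. UPGMA may well tuck another dairy's isolate among the ice cream isolates. If you were deciding who belonged to the outbreak, you would need a rooted neighbor-joining tree and whole-genome confirmation.

Your table, though, only counts clonal complexes. Isolates close enough to be shuffled in that way already belong to the same complex, whereas different complexes typically differ at many hundreds of core loci or more. Rearranging neighbors a few alleles apart leaves every count unchanged. Use the existing workflow and fill in the table from it.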